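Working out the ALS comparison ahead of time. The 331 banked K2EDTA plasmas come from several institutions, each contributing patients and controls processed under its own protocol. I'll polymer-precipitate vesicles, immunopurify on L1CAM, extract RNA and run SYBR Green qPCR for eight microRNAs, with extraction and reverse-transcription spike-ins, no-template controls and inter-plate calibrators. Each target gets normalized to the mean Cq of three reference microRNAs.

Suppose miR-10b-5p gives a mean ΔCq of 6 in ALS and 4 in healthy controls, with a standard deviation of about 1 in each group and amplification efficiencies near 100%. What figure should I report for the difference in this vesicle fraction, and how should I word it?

I'll report a fourfold reduction: "In L1CAM-immunopurified plasma vesicles, miR-10b-5p relative to three reference microRNAs was about fourfold lower in ALS than in healthy controls (ΔΔCq = 2; relative expression 0.25)."

Higher ΔCq means less target, and at near 100% efficiency each cycle is a doubling, so two extra cycles means one quarter as much. If the groups are roughly equal in size, the standard error is about 0.11 cycles, giving an approximate 95% confidence interval of 0.21 to 0.29 for the ratio. I'll calculate the exact interval from the actual group sizes.

Could haemolysis produce this? miR-10b-5p isn't a major red-cell microRNA, so contamination would have to raise the references about fourfold on average, selectively in ALS samples, and persist through immunopurification. Each institution processed both patients and controls under the same protocol, so haemolysis should fall on both groups and mostly add scatter. It is an implausible source of a shift of two standard deviations, and the fourfold figure stands.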